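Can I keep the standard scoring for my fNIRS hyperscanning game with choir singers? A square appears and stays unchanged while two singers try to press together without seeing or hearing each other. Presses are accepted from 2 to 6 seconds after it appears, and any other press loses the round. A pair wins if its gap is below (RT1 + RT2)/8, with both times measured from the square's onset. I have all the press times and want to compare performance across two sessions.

Yes, keep it. That rule causes trouble when players can react immediately to a shared cue. Speeded reactions are so similar that two people can then win without coordinating. In such games, it makes sense to narrow the margin smoothly for responses below 1.6 s and tell players that being fast makes the task harder.

Your game accepts nothing before 2 s, and the unchanged square offers no later signal to react to. Anyone who races simply loses. Every valid response also lies beyond the range that the adjustment affects, so adding it would leave every score the same.

Go ahead and count valid trials with |RT1 − RT2| < (RT1 + RT2)/8 as wins, then compare sessions within pairs. As usual, report response times and raw gaps too, since later presses earn wider margins. Experience with these games is mixed across labs, so check your own version by rescoring singers who never played together. Real partners should beat those artificial pairs if the wins reflect coordination specific to the pair.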